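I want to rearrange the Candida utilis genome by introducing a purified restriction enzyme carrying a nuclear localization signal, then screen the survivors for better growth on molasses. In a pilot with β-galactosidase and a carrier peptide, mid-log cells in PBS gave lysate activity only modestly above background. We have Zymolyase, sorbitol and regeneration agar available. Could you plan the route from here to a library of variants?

Your library depends on getting enzyme into cells that survive, so improve delivery first by replacing the PBS. Early-log C. utilis in salt-free MES should give roughly two to three times the reporter activity of the standard procedure. Skip the Zymolyase. Xfect peptide delivers even β-galactosidase about equally well with the wall present, and spheroplasts are fragile.

1. Harvest YPD cultures below OD600 1. Wash and suspend at 4 × 10⁷ cells/mL in 10 mM MES, pH 6.0, without salt.
2. Complex protein with Xfect for 30 minutes at room temperature. Repeat your pilot with 4–5 µg of reporter, then titrate the restriction enzyme around 50 µg.
3. Incubate with cells for an hour at 30°C and wash with PBS.
4. In the pilot, trypsinize before lysis to remove surface enzyme, and compare with a no-peptide control.
5. For the library, allow 30 minutes of recovery in YPD at 30°C, then plate.

Reporter uptake cannot establish that your nuclease escapes endosomes and reaches the nucleus. Confirm rearrangements at its recognition sites before scaling up the molasses screen.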